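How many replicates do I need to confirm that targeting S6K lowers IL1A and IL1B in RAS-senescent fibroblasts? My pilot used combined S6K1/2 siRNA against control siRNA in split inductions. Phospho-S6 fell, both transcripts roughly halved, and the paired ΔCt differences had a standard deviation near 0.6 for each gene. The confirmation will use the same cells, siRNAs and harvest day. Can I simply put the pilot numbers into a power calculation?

Take the effect size straight from your pilot. A halving corresponds to δ = −log2(0.5) = 1 cycle. For 80% power at two-sided α = 0.025 for each of your two genes, the number of pairs is about 9.5(s/δ)² + 3. With s = 0.6, that rounds up to seven independent inductions.

Borrowing a knockdown effect causes trouble when the next experiment uses an inhibitor and people expect the same response because phospho-S6 falls. LY2584702, for example, suppresses that marker in this kind of model while reducing IL1A and IL1B only slightly. You are repeating the same siRNA treatment, however, and your estimate comes from the very transcripts you will test. There is no need to substitute a small inhibitor-sized effect.

Go ahead and divide each induction between control and targeting siRNA, verify depletion of both kinases, and run a paired t test on ΔCt for each gene. Report the reductions with confidence intervals. Pilot estimates are always somewhat imprecise, so add a few inductions if you can afford them.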